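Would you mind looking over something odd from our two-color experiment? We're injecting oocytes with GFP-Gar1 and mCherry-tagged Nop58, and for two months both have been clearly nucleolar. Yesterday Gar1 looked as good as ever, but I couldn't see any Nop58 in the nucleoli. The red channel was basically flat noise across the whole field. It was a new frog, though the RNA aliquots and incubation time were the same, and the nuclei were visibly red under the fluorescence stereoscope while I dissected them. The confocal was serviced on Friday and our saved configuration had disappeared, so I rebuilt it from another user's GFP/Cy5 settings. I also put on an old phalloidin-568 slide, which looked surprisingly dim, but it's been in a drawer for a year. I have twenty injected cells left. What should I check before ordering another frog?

Check the red channel settings first, because you're probably still imaging for Cy5. Its 633 or 640 nm laser barely excites mCherry or phalloidin-568, and your red nuclei show that the protein was made.

Select the 561 nm laser and a matching dichroic, collect about 580 to 650 nm, and scan sequentially with GFP. Try this on the phalloidin slide before using any oocytes. If it brightens, image one freshly dissected nucleus and save the configuration, or reload the settings from an old image file.

If it stays dim, try a fresh red sample. Should that fail too, ask the facility to check the 561 laser and detector after Friday's service, and borrow another microscope. Keep the remaining oocytes at 16 to 18°C meanwhile. You shouldn't need another frog.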